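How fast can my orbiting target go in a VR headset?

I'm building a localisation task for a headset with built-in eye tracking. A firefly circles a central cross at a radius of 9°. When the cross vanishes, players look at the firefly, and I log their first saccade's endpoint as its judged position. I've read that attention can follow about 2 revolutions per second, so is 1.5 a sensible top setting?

Choose your minimum acceptable gain (saccade amplitude divided by radius), and cap speed from that. Saccades fall short long before attention fails, so your setting would put endpoints roughly a third of the way in from the orbit. That needn't reflect perceived position.

Gain appears to follow linear speed v, roughly as 0.39 + 0.56 exp(−0.010v). Keeping 0.85 allows about 20°/s, so f_max = 20/(2πR), or 0.35 revolutions per second at R = 9°. Wider orbits need proportionally lower rates. The constants are provisional, so pilot around that ceiling, keeping short saccades.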